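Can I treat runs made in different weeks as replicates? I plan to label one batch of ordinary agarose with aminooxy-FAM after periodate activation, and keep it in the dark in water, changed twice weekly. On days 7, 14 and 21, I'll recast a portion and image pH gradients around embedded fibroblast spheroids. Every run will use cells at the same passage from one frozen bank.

Best answer: Drift in the cells is the usual objection, but your matched passages cover that. What does change is how long the material has been washing. When a solid sheds leftover reagent over weeks, portions taken on different dates have different compositions.

Your storage jar is an unfinished purification. Around half the FAM signal can still be mobile near the two-week mark, and a fifth at three weeks. Early runs would suffer most from wandering dye, and you could mistake that trend for biological variation.

Since even weeks in water won't do, schedule about four days to purify the whole batch first. Per 150 mg dry agarose, dissolve the rinsed material fully in 20 mL DMSO, precipitate with acetone and soak overnight in 200 mL acetone. Rinse and air-dry for two days. This leaves no detectable mobile dye, but confirm it by photobleaching spots in a recast gel, since clear washes prove little. Once the spots stay dark, cast all three replicates from that dry stock.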